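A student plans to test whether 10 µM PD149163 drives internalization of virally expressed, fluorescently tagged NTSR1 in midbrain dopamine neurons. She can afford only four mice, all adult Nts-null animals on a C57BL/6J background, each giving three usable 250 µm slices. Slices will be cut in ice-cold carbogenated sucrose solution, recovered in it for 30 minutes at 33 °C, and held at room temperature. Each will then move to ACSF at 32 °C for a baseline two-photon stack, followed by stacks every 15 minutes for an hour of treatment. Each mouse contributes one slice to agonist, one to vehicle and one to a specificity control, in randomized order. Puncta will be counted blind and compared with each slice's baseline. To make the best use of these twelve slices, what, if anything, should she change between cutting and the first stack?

An internalization assay needs receptors that are still on the surface at baseline and cells that are able to take them in. Each step before the first stack can be judged against those two needs.

Cutting depolarizes tissue and releases stored transmitters. In an ordinary mouse, released neurotensin could drive NTSR1 inside during the warm recovery, leaving less for PD149163 to move. That might tempt a student to add an antagonist to the cutting solution. These mice are Nts-null, however, so they make neither neurotensin nor neuromedin N, which comes from the same precursor. There is no released ligand to block, and lingering antagonist could blunt the real response.

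Sucrose raises a second suspicion, because it is a familiar inhibitor of clathrin-mediated endocytosis. That effect requires a strongly hypertonic solution. In a normal cutting solution, sucrose replaces sodium chloride at roughly physiological osmolarity, and here it is exchanged for ACSF before treatment. Chilling also halts trafficking and disassembles microtubules, but both effects should largely reverse during 30 minutes at 33 °C.

The less obvious point is that we call the first stack a baseline simply because it comes first. It serves that purpose only if the slice is already stable. As described, the tissue moves from room temperature to 32 °C, and apparently from low to normal sodium, just before imaging. Firing resumes, cell volume adjusts and constitutive trafficking speeds up, any of which could alter the puncta visible in a stack. The vehicle slice shares this transition, so it is unlikely to create a false drug effect. It could nevertheless add noise to the measurement against which every later stack is compared, and with four mice she has only four independent comparisons.

Slices will also wait for different lengths of time, since each occupies the microscope for over an hour. Randomized order and individual baselines already deal reasonably with that, while having all three conditions in each mouse limits the influence of viral expression differences between animals.

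She can be fairly confident in keeping her solutions, recovery and allocation as planned. The only addition is a fixed settling period of about 20 minutes in flowing ACSF at 32 °C before each baseline stack.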